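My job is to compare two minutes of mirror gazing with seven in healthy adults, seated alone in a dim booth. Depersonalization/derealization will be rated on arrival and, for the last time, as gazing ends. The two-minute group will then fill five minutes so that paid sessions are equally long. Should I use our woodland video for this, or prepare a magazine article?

A supposedly neutral filler given only to the comparison group makes me pause. If it nudges that group toward the treated one, the difference narrows. Nature footage can do just this: watched passively and alone in low light, it increases detachment in people of average or high trait dissociation. Shown before the ratings, it could make a short gaze look as effective as a long one.

For that to happen, though, the comparison scores must come from people who have seen the video. Mine won't. The last rating is complete before it starts, so no number in my analysis has been exposed to it. Preparing an article would buy no accuracy. I'll use the woodland video we already have and compare the groups' changes as planned.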